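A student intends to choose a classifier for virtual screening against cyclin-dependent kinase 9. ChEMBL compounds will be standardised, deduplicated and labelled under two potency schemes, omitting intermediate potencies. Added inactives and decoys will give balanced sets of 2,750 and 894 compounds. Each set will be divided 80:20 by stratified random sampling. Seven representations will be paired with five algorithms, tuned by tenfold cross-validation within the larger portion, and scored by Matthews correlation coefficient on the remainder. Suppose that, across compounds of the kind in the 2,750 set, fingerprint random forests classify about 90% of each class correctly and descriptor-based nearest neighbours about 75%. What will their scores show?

I'll start by converting the accuracies into scores. With balanced classes and equal sensitivity and specificity, the Matthews coefficient is twice the accuracy minus one, so 90% gives 0.80 and 75% gives 0.50.

Could a lucky split hide or reverse that gap? The held-out portion contains 550 compounds, about 275 per class. Binomial sampling gives standard errors of roughly 1.3 and 1.8 percentage points in accuracy, or 0.026 and 0.037 in the coefficient. The difference of 0.30 then has a standard error of roughly 0.045, probably less because both models face the same compounds. A reversal would need a swing of more than six standard errors. Changing the training compounds adds some variation, but with 2,200 of them I wouldn't expect anything close to that.

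I also wonder about choosing the best of 35 combinations on one held-out set. That could flatter the winner by a few hundredths and shuffle near ties, but it cannot plausibly create a gap this large. Tuning stays within the training portion, so it doesn't contaminate the scores.

I therefore expect the fingerprint random forests to score about 0.80, usually between 0.75 and 0.85, and the descriptor-based nearest neighbours about 0.50, usually between 0.43 and 0.57. The forests will come out clearly ahead on virtually any stratified split, and the single 80:20 division is adequate to show that they are the better classifier for compounds of this kind.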